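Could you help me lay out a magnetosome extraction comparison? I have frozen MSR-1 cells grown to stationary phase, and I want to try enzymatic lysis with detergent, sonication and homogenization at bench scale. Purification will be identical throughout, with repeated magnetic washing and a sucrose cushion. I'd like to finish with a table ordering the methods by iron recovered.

Give that table a column for iron that could still be inside cells. Identical purification does not make the products equally clean. At around 90% enzymatic lysis, intact bacteria outlast even ten magnetic washes and 60% sucrose, and your assay will include their contents. These products also read higher than mechanical ones, although the bacteria are only a candidate explanation.

1. Make mechanical disruption your default. Work at 4°C with 10% (w/v) cells in 50 mM HEPES, 5 mM EDTA, pH 7.4. Use one 10 kpsi homogenizer pass, or 20 minutes of 20 kHz probe sonication at 70% amplitude, alternating 1 second on and off.
2. Determine iron per cell before lysis.
3. Disperse every product and count its cells with both phase contrast and DNA staining. Check that you can recover a known spike of cells.
4. Fill the new column with cell count times iron per cell.
5. Where this could supply much of a method's lead, or clumping could mask cells, repeat the extraction mechanically. Everywhere else, order the methods by iron with no correction.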